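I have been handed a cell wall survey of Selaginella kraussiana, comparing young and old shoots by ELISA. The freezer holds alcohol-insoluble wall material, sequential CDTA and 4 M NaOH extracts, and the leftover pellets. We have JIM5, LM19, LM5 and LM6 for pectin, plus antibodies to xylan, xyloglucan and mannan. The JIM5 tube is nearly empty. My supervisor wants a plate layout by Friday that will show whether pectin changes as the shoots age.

My first thought is to save antibody by testing pectin only in the CDTA wells. But this is a spikemoss, whose homogalacturonan, galactan and arabinan epitopes are released mainly by NaOH. That happens during extraction, so it affects a plate just as it would a printed array. I could end up comparing two nearly blank sets of wells.

Could I at least spare the JIM5, since alkali strips the methyl esters it prefers? No, because it can still detect homogalacturonan extracted with 4 M NaOH. Here is what I will do.

1. I will coat wells with neutralized NaOH extract and give them all four pectin antibodies first. Remaining stock goes to CDTA wells. That check is worthwhile because the evidence rests mostly on one spikemoss species.
2. I will read JIM5 beside LM19, which binds unesterified homogalacturonan. JIM5 performance after alkali varies between labs, and LM19 will show whether it is missing material.
3. I will put the hemicellulose antibodies on NaOH alone, where nearly all their spikemoss signal occurs, once a small pilot of both extracts confirms this for our shoots.
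4. For each antibody run on both, I will calculate NaOH signal / (CDTA signal + NaOH signal), using blank-corrected, unsaturated readings for equal starting wall mass. I will drop an extract only if it consistently contributes next to nothing.
5. I will check surprising signals by pretreating coated wells with rising doses of an enzyme specific to that polymer, beside buffer controls. Real signal should fade.
6. Before describing either age as low in pectin, I will measure sugars in the starting walls, both extracts and the pellets. Longer extraction will not ensure recovery, but labeling sections can reveal what stayed behind.

My report must say that these signal shares are not mass fractions, and that NaOH wells cannot show how esterified the pectin was in the plant.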